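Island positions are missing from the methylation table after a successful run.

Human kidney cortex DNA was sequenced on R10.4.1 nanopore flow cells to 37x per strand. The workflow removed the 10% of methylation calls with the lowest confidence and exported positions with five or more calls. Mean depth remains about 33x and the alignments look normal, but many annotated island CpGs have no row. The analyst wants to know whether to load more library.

Low-confidence calls concentrate at particular sites, so filtering can remove around a tenth of island positions despite ample mean depth. The amount is uncertain across callers, so measure it before reloading.

Keeping the genome-wide threshold, obtain total calls N and passing calls V per site. Calculate count(N ≥ 5 and V < 5) over all island sites, and compare other genomic contexts. More library helps where N < 5, but may rescue few well-covered failures. Treat island averages as possibly inflated, because the missing sites appear to be largely unmethylated.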